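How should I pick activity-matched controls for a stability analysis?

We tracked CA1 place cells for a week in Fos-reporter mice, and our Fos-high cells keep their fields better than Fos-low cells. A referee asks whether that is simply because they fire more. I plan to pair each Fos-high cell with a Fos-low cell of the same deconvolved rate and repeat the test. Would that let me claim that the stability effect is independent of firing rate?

It would not, because those pairs are probably unequal in real firing. Spike for spike, Fos-induced CA1 pyramidal neurons show smaller calcium transients in slices, although their time course and intrinsic properties resemble those of other cells. At the same deconvolved rate, the Fos-high partner likely fires more or in a different pattern, leaving the referee's explanation open.

Put the groups on a common scale before pairing. With your own indicator and expression method, image neighbouring cells of each type while triggering known spikes and bursts in current clamp. Take g as the Fos-high integrated ΔF/F per spike over the Fos-low value. If summation is roughly linear, divide each Fos-high cell's integrated ΔF/F per second by g, and match it against unadjusted Fos-low values. Repeat the stability test over the range of g supported across animals and spike counts.

Without calibration, try several assumed values below one and label this a sensitivity analysis. The slice evidence is slim, and confirming matched firing during behaviour would take electrophysiology.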